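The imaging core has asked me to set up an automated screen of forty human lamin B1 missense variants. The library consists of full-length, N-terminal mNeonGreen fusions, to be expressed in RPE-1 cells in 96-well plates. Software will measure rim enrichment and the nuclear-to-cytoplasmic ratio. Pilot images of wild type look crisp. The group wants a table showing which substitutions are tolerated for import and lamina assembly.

What would earn a variant the label "tolerated"? These proteins all get farnesylated, and that membrane anchor could give a defective one a bright rim. Confirming negatives by FRAP wouldn't protect me, since the same tether can also limit movement.

So the main job is doubling the library. Each variant, plus wild type, needs a partner whose CaaX cysteine is mutated to serine. Rebuilding only the hits would miss exactly the variants I care about.

Every plate gets both wild types, and each well is compared with its own background's control within the same expression range. Otherwise the weaker rim caused by anchor loss would flag half the plate. I'll collect roughly 200 cells per construct on days one and two.

The table will have a result column for each background. Variants abnormal only without the lipid become candidates for masked defects, although cytoplasmic signal could mean faulty import or retention. Those normal in both get "no defect detected." I'm extrapolating from sparse fly evidence, and the two columns will show whether it carries over.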